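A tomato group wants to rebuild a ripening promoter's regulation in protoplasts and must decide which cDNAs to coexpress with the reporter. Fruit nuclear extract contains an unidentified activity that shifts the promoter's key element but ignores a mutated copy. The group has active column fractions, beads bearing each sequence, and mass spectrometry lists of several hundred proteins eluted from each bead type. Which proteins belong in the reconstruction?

The choice depends on identifying the binder, so consider how each list arises. Let F be the amount of factor per half and B the amount of a sticky protein. Suppose wild-type beads capture a fraction w of the factor, mutant beads a smaller fraction m, and either captures a fraction b of the sticky protein.

One pass yields wF + bB versus mF + bB. Large B buries the factor, and because m exceeds zero, rejecting control proteins can reject the answer.

Now transfer each supernatant to fresh beads of the opposite type. Assuming constant capture fractions, wild-type beads collect w(1 − m)F + b(1 − b)B, and mutant beads collect m(1 − w)F + b(1 − b)B. Background falls equally. With w near one and m small, the factor stays in the experiment and nearly vanishes from the control.

Therefore, split the active fraction, add titrated poly(dI-dC), and perform both rounds with matched beads. Practical evidence is sparse, so verify those conditions on w and m by gel-shifting the first supernatants. Wash and salt-elute the second beads, then rank wild-type-specific proteins by spectra and distinct peptides. Coexpress the protein or combination that recreates the native shift after in vitro translation.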